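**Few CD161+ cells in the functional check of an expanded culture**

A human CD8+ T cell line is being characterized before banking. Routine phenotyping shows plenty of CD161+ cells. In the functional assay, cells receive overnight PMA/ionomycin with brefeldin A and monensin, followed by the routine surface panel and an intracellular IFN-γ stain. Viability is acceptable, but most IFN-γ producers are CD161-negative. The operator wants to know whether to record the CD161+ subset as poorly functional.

**Likely cause:** The assay itself reduces surface CD161, probably through internalization. Antibody applied to intact cells cannot reach the internal protein, so responding cells can appear to belong to the negative subset. Do not record poor function on this basis.

**Remedy:** Repeat the assay with CD161 removed from the surface panel. Following viability, CD3 and CD8 staining, treat the cells with a Foxp3 fixation and permeabilization set and an Fc block. Combine anti-IFN-γ with DX12, a CD161 clone that works on cells prepared this way. Stain in permeabilization buffer for 30 minutes at 4°C and wash twice in the same buffer. Using a permeabilized fluorescence-minus-one gate, report the fraction of IFN-γ+ CD8+ cells positive for combined surface and intracellular CD161.

**Confirmation:** This remedy rests on little evidence, so test it on your line. Under each staining order, divide the CD161+ frequency with stimulation by that without. The revised order should move the ratio toward one while leaving unstimulated values similar.

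**If the problem persists:** Recheck cell death and try a shorter stimulation. To establish what the originally CD161+ cells produce, sort them first.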